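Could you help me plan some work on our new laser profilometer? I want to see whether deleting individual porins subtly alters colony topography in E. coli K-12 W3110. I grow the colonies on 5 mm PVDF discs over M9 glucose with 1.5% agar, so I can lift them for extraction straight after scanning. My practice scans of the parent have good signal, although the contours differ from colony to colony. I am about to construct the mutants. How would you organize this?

Make a ΔfliC version of your parent before constructing anything else. Introduce every porin deletion into it, and compare each with that same flagellin-free control.

Your changing contours are what I would expect from motile cells. Although 1.5% agar is too dense to swim through, your bacteria sit above it and can move on the PVDF, possibly in surface moisture. The resulting colonies are skewed unpredictably, which can swamp a subtle phenotype. Finer scanning would just record the irregularities more faithfully. Removing flagellin gives consistent, axially symmetric colonies, with no need to touch phase-variable genes such as *fimA* or *flu*. Preserve those and the matrix genes, as they may contribute to topography.

On the first day, give each strain five hours in LB, followed by a roughly 1:5,000 dilution into M9 containing 0.5% glucose. Keep it shaking at 37°C for 16–22 hours, and back-dilute before OD600 reaches 0.6.

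On the second day, filter an aliquot onto your sterile discs, using the 0.45 µm pore size. Pick a dilution that shows lone, widely spaced cells under the microscope. Put each disc straight onto your usual agar with the cells facing up, and incubate at 37°C. Always pour the same amount, such as 8 mL in a 35 mm dish.

Make the first run a 24-hour comparison of W3110 and its ΔfliC derivative. Look for circular footprints, similar cross-sections at different angles, and agreement between independent cultures. This matters because the benefit has only been shown qualitatively, in one strain background on one filter and medium.

If that looks good, scan the mutants, average radially, and examine slopes alongside height and width. Stagger plating so that scanning ages match, particularly around 24–32 hours, when exponential growth gives way to linear growth.

Should you later study motility or native structures that incorporate flagella, return to the flagellated strain.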